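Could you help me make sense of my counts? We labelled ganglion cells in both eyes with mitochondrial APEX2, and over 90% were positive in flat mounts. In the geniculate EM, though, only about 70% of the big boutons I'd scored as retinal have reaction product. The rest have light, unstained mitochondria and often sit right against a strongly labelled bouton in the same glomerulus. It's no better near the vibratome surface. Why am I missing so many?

Many of those boutons are probably interneuron dendritic terminals (F2 profiles), which can be large, have pale mitochondria and sit beside retinal boutons in glomeruli. Strongly labelled neighbours and no improvement near the surface argue against poor reagent penetration.

F2 mitochondria may not look pale in every preparation, so follow about 20 negatives through serial sections, with labelled boutons for comparison:

- A synapse received from the labelled bouton, or a parent dendrite, indicates F2. Sparse pleomorphic vesicles and symmetric outputs support this if resolvable. Remove these from your denominator.
- Round vesicles, asymmetric outputs, no incoming synapses and a parent axon suggest a retinal bouton from an unlabelled or weakly expressing cell, which your flat mounts allow for.
- Stained mitochondria in later sections mean the bouton should be rescored as positive.

If roughly a quarter of your original set are F2, the counts agree. Postembedding GABA immunogold can settle doubtful cases if your preparation permits it.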